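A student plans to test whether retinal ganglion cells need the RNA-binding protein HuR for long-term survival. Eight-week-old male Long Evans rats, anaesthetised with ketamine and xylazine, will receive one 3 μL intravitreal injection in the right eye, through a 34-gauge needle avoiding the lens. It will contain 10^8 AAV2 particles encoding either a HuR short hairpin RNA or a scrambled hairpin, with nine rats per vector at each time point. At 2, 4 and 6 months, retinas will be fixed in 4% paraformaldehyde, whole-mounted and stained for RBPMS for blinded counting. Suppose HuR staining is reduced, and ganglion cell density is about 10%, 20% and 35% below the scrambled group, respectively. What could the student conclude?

Injection injury, the capsid and prolonged hairpin expression can all harm retinal neurons, the last by overloading the microRNA machinery. However, the scrambled group shares these exposures for the same periods, and the deficits are measured against that group. A dose of 10^8 particles is also low for a rat eye. General toxicity would have to be both substantial and very unequal between matched vectors to produce a 35% gap, which is unlikely.

A scrambled sequence does not reproduce the unintended targets of the HuR hairpin. For these to reverse the interpretation, they would have to cause essentially all the loss while the observed HuR reduction was harmless. One hairpin cannot exclude that, but the low dose and HuR's established role in stabilising stress-response and survival transcripts make an on-target effect the likelier explanation.

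Because HuR regulates messenger RNAs, its depletion might also dim RBPMS staining in living cells. RBPMS normally labels ganglion cells strongly, so about a third would have to fall below detection to explain the final count. Modest dimming would not do this, and severe dimming should leave a conspicuous population of faint cell bodies in the same whole mounts. If that appears, optic nerve axon counts would distinguish marker loss from death.

The student could reasonably conclude that the HuR-targeting hairpin causes progressive ganglion cell loss, reaching about 35% relative to control at six months, which supports a need for normal HuR levels in long-term survival in these rats. A second hairpin or rescue with hairpin-resistant HuR would secure the attribution. The result does not identify the mechanism of death or show that the surviving cells can do without HuR, since transduction and knockdown will be incomplete.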